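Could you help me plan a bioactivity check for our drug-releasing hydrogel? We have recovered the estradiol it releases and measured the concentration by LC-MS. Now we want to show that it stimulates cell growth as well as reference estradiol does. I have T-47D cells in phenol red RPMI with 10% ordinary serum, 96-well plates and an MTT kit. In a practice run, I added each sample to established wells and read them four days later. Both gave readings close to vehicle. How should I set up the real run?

The usual approach is to spike the wells once and wait, but this lets secreted factors accumulate, which can drive control growth and mask stimulation. Your flat reference therefore leaves the hydrogel untested. It need not mean that serum has saturated the receptor, because 10% serum supplies only around 7 pM estradiol.

Plate 1,000 cells in 100 µL and let them attach overnight. Make up recovered and reference estradiol at matching concentrations, including 1 nM, in warm, fresh medium. Include solvent and empty-gel controls. Aspirate a few wells at a time, immediately running 100 µL of the appropriate treatment down the wall. Do this complete exchange daily, controls included, and reserve enough sample for it. Adding more sample to old medium is no substitute.

Compare the preparations using (treated − blank)/(vehicle − blank), and verify with cell counts. Support for this method comes mostly from three-day assays in larger wells in one laboratory. First pilot the reference in changed and unchanged medium at two densities, reading on days two and four, and choose subconfluent conditions that sustain the response.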